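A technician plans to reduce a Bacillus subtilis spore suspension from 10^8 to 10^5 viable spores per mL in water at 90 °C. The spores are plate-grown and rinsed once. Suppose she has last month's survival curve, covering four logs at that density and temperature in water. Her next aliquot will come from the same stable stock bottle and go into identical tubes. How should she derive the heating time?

Colony counts give the surviving fraction, S(t) = N(t)/N(0). Her target is 10^5/10^8, so she needs the time at which log10 S(t) = −3.

S(t) belongs to the preparation measured. Crude plate-grown spores die more slowly than purified ones under these conditions, so a change of cleanup would call for paired curves. Here the aliquot comes from the same stable bottle, with density, liquid and temperature unchanged, and the same S(t) applies. She should read the −3 crossing from last month's curve and heat for that long.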